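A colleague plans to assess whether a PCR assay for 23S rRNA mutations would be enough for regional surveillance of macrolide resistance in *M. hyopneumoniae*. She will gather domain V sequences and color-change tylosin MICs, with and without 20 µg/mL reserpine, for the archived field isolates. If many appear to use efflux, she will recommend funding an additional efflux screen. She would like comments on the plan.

The reserpine dose should change before it shapes a funding decision. At 20 µg/mL, the addition inhibits *M. hyopneumoniae* in the absence of tylosin. Delayed color change could therefore inflate the share of isolates credited with efflux. A dose of 5 µg/mL leaves growth intact and still brings out large MIC reductions.

As this is established for the ATCC 25934 lineage in one medium, she should first try her isolates at 5, 10 and 20 µg/mL without antibiotic, against matched solvent and untreated cultures. Four days of daily colony counts should confirm the dose chosen.

The paired MICs need equal solvent, and an isolate should count only if its reserpine-only, solvent-only and untreated wells turn together. A reproducible reduction of fourfold or more should be tallied as suggesting efflux, even alongside a mutation. An unchanged MIC leaves efflux possible. Her ordinary MICs, free of reserpine and solvent, need no adjustment and will show whether resistance occurs without the PCR's target mutations.

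I recommend proceeding at 5 µg/mL unless the tolerance results justify another concentration.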